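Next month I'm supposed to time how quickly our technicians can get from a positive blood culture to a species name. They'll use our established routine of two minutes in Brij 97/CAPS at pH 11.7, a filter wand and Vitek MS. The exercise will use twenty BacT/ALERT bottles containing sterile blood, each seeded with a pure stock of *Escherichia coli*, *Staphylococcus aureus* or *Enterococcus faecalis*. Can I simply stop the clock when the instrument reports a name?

Could the organisms themselves hold up a result? This preparation misses *Cutibacterium acnes* and, in seeded bottles, often *Neisseria meningitidis*. Labs differ on that, so anyone who might encounter them should check locally and keep colonies growing.

My bottles will contain neither. I'm choosing the contents, and all three species identify well in exactly this workflow, whatever explains the other two failing.

I'll run the exercise as planned, starting the clock when each positive bottle is unloaded and stopping it at the direct identification.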